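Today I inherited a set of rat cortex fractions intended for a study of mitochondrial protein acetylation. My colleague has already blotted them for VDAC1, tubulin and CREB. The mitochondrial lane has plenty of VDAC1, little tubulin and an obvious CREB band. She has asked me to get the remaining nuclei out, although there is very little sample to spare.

CREB is the only nuclear marker here, and it has itself been reported in mitochondria. That reminds me of c-Jun and Jun-D, which turn up in clean mitochondria from human cells such as HepG2. I don't know how much CREB belongs in this cortex fraction, so I can't tell whether there are any nuclei to remove. Spinning now could waste scarce sample.

I need histone H3, because it travels with nuclear chromatin. Borrowing a Jun or MEF2D antibody would leave me with the same doubt.

I'll run 15 µg of each fraction, stop before the dye front leaves the gel, and use a 0.2 µm membrane to retain the 17 kDa band. First I want to see strong nuclear H3. If a long exposure then shows no more than a trace in the mitochondria, I'll accept them with their CREB. If H3 is plain to see, I'll repeat the low-speed spin.

I should also tell her that this panel won't detect endoplasmic reticulum or establish where CREB actually resides.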